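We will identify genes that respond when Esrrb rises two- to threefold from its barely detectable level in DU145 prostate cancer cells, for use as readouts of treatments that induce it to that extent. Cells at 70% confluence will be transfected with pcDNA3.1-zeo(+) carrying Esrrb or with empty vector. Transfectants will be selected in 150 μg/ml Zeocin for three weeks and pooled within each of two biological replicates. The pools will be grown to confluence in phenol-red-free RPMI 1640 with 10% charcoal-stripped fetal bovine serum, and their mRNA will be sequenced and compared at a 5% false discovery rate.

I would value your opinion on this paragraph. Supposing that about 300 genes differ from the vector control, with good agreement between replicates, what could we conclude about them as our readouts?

The empty vector controls for transfection and selection, and pooling averages out integration effects. The main question is whether the amount of Esrrb resembles what your treatments will produce. pcDNA3.1 uses the strong CMV promoter, and nothing here limits or measures its output. Three times a barely detectable level is still very little, whereas these pools will probably express, as a rough estimate, tens to thousands of times the baseline.

That gap would matter less if you only wanted genes that Esrrb can regulate, but your readouts must respond to a small rise. An abundant nuclear receptor can occupy weak sites and compete for coregulators, and three weeks allows secondary changes to accumulate. Both replicates share this excess, so their agreement cannot show which genes would respond at low levels.

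I would use a titratable promoter or tuned activation of the endogenous gene, confirm a two- to threefold increase, and sample on the timescale of your treatments. As written, the 300 genes are responses to sustained Esrrb overexpression, and they remain only candidate readouts until tested at the intended level.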